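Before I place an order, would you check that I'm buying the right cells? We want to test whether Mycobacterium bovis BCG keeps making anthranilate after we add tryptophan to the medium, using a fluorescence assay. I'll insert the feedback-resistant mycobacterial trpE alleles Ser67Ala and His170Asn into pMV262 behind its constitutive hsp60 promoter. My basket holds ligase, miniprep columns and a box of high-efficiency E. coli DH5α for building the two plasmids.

Building shuttle plasmids in DH5α first is standard, but these two consistently fail there, even though wild-type trpE clones in the same vector. You could end up discarding constructs that work in BCG.

Electroporate the desalted ligations into BCG itself, which yields correct clones of both alleles. After recovery without antibiotic, spread all the cells on 7H11 containing 25 µg/mL kanamycin and allow three weeks at 37°C. Use junction-spanning colony PCR to avoid detecting chromosomal trpE, then digest and sequence. Drop the DH5α from this order and begin preparing competent BCG.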